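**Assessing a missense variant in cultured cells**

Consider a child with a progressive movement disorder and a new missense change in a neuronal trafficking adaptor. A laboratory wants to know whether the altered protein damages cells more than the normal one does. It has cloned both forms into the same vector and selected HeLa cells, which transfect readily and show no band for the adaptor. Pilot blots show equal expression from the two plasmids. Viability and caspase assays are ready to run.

A direct comparison assumes that cells without the adaptor also lack its activity. Yet a paralog may already supply that activity, and adding the normal adaptor may push the total to a lethal level. Both constructs then cause death, and the whole difference between them can vanish. The first experiment should therefore compare them both with and without the paralog.

Begin by identifying paralogs that bind the adaptor or share its role. Measure them in HeLa and, where possible, in neurons. Target those abundant in HeLa, omitting knockdown if none is appreciably expressed.

Lay out six conditions: empty vector, wild type and variant, each under control siRNA and paralog siRNA. Plate at about 70% confluence and deliver 7.5 nM siRNA with RNAiMAX the following day. Wait 24 hours, introduce plasmid at 1 µg/mL with Lipofectamine 2000, leave overnight, and allow 24 hours of recovery. Adjust these starting doses so that depleted empty-vector cells remain healthy.

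Read viability and caspase activation, and blot sister wells for paralog loss and equal construct levels. Express each measurement as a ratio to empty vector under the same siRNA. The quantity of interest is:

(variant − wild type) with paralog siRNA − (variant − wild type) with control siRNA.

Test this interaction across independent experiments, and verify specificity with a second siRNA.

The telling pattern is that wild type becomes harmless while the variant remains toxic. Simple inactivity would resemble empty vector, so this favors a toxic gain of function. Continued toxicity from both calls for checking depletion and titrating expression.

Support for the approach is still limited. Altered binding to the paralog may contribute, and whether less plasmid would serve equally well is untested. Finish by comparing patient-derived cells with corrected controls and asking whether reducing the variant restores their health.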